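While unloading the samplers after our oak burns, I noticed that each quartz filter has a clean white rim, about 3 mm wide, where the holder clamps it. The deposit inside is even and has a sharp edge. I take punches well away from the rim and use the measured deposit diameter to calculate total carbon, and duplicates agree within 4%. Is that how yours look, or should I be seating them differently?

That is how a properly seated filter should look, so there is no need to change anything. The rim stays white because the holder keeps air from passing through it, and a sharp edge with an even deposit indicates a good seal and uniform flow. Duplicates within 4% are good agreement.

Your calculation is right too: carbon per square centimeter times the measured deposit area gives the filter total. Keep punching clear of the rim, and remeasure the diameter if you change holders or gaskets.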